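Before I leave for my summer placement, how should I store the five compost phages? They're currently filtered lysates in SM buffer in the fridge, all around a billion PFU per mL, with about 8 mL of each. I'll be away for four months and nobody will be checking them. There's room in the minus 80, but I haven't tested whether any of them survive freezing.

Leave the main stocks in the fridge. Most tailed phages keep well for four months as filtered lysates in SM at 4 °C, and from a billion PFU per mL, even a hundredfold drop would leave plenty to regrow.

Split about 6 mL of each between two sterile, tightly closed screw-cap tubes and keep them dark, ideally in separate fridges and away from the back wall, where things can freeze. Skip chloroform, since they're already filtered and some phages are sensitive to it.

Use the rest as a frozen backup. Mix 0.7 mL of lysate with 0.3 mL of sterile 50% glycerol to give 15%, and put two or three cryovials per phage in the minus 80. If you have a couple of days, thaw one of each and spot dilutions to check survival. If you don't, freeze them anyway, because you're risking very little.

Make sure the host strains are frozen in glycerol too, as plates may not last the summer. Record a starting titer for each phage, and label the boxes with your name and return date so they survive any fridge clearout. When you're back, titer the fridge stocks on fresh hosts and amplify any that have dropped.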